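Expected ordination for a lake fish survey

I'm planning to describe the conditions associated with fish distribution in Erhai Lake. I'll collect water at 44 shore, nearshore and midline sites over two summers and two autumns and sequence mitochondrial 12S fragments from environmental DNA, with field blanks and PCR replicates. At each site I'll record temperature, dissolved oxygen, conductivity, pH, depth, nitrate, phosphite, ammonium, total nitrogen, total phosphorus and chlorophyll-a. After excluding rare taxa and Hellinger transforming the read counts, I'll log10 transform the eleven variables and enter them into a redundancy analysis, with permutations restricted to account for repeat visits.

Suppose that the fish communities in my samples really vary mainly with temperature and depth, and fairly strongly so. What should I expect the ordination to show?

I first wonder whether temperature and depth could track the other variables so closely that the picture becomes misleading. Warm water holds less oxygen, chlorophyll-a and pH often rise together, and the nutrient measures overlap. But temperature should vary largely between visits, while depth varies between shore and midline sites, so sampling the same sites in both seasons should separate those two well. Correlations would need to be very high, roughly 0.9, for another variable to become a near substitute for either, and I'd expect such redundancy mostly among the nutrient and algal measures. Collinearity also mainly destabilises regression coefficients. The usual biplot arrows show correlations with the axes, so a strong temperature or depth gradient would remain visible even with other arrows alongside it. Variance inflation factors would show how much overlap there is.

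I also ask whether water movement could smear the DNA enough to erase the depth pattern. That would require mixing between habitats to outpace local shedding and decay. Erhai is kilometres wide and the DNA signal generally fades over days, so I'd expect some blurring between neighbouring sites, with a strong shore to midline contrast surviving.

So I'd expect a significant overall ordination, with temperature and depth among the longest arrows and largely defining the first two constrained axes. Summer and autumn samples should separate along temperature, and shore through midline samples along depth, with taxa pointing towards the conditions where their relative read abundance is highest. Oxygen may point away from temperature, and some nutrients towards the shallows, without having effects of their own. Plenty of variation will probably remain unexplained, as is usual with environmental DNA, but the plot should fairly describe temperature and depth as the main conditions associated with fish distribution.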